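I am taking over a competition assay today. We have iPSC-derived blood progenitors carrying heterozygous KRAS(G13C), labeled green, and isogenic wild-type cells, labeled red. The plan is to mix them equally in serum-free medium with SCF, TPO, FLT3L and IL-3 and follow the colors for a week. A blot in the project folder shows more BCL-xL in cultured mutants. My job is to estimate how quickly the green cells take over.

The shared medium contains IL-3, and that may decide which color wins. Progenitors with this allele tend to cycle more and die less than wild type in SCF plus FLT3L, but yield fewer cells once IL-3 is included. Sharing a well does not remove that exposure. Stress from IL-3 on top of mutant RAS is a plausible cause, though unproven.

The blot gives me no reason to expect a takeover. It describes cells that lasted until harvest, and BCL-xL can be high while the mutant population loses ground. Here is what I need to do.

1. I will sort lineage-negative CD34+CD43+ cells before mixing, because mutants generate progenitors less efficiently, and confirm the starting ratio.
2. I will split the mixture among SCF plus FLT3L, the same pair with IL-3, and all four cytokines. If numbers allow, I will include each cytokine alone.
3. I will count each color with beads, using cells = viable events × beads added / bead events. Percentages alone cannot distinguish green loss from red growth.
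4. I will divide the final green-to-red ratio by the starting ratio. The key test is whether adding IL-3 moves this value from above one to below it.
5. I will measure EdU uptake and Annexin V/7-AAD in lean and rich media. Dying cells must stay in the death analysis, and since they can lose their labels, I will use parallel unmixed wells.
6. I will repeat this across independent differentiations and report a separate estimate for each medium.

Support for the reversal is limited, and other labs have had mixed results. Mixtures may also behave differently from separate cultures, so I will count the unmixed wells to check. Whichever color wins, I cannot assume that it would win in marrow.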